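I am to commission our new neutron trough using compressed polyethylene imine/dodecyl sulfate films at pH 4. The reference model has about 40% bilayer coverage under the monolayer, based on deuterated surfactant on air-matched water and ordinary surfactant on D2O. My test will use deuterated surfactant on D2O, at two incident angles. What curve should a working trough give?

I would be carrying a structure over to a sample on which it was never measured. When a borrowed constant is wrong, the fit blames whatever it may adjust. Dengue models moved between hospitals can overestimate prevalence, probably because they assume patients' blood profiles carry over and interpret other differences as disease.

My borrowed constant is coverage. Holding it fixed could distort the bound polymer or the intensity scale, and I might condemn a sound trough.

In these films, this particular combination can show no extended structures even when the other two agree on 40%. The mechanism is unproven. I should therefore be ready for a monolayer-only curve. I'll simulate that first, deleting the bilayer and the polymer beneath it but retaining the monolayer's polymer, then step coverage past 40%. In fitting, I'll share the monolayer with the reference curves and give each contrast its own bilayer and attached polymer fractions, zero included.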